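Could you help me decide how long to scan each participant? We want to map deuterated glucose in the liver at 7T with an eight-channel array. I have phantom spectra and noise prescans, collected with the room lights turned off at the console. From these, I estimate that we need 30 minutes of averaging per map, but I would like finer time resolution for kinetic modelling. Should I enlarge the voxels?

Noise in deuterium data can include interference from lighting that appears to be off, probably because its power supplies remain live. Your 30 minutes may therefore include avoidable averaging. Toggling the console control cannot expose noise present at both settings.

Before sacrificing resolution, ask facilities to locate the lighting breaker, possibly in the technical room. Confirm that you may operate it and that oxygen monitoring, ventilation, the intercom and emergency lighting will keep working.

With the phantom loaded and the RF door shut, collect receive-only noise with lights on, console off and breaker off. Hold gain and bandwidth constant, repeat the cycle, and inspect each channel's spectrum and the channel covariance.

Calculate R as the console-off noise standard deviation divided by the breaker-off value. With the breaker off, equal SNR takes about 30/R² minutes. If R were 1.2, that would be about 21 minutes, although no typical benefit is established.

If isolation repeatably helps, use it for calibrations, prescans and participants alike, and choose your voxel size from fresh phantom data. Otherwise, your estimate stands.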